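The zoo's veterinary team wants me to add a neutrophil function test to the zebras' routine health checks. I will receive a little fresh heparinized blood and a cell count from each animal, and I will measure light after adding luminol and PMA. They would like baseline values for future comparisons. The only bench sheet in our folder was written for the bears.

I cannot assume the bears' 10–15 minute peak applies. Horse whole blood needs roughly 50–60 minutes to peak at 37.5 °C with 0.9 µM PMA, so zebras could also be slow, and stopping early would make my baselines too low. The horse evidence is slim and may not transfer. I will therefore follow the first few zebra samples under those conditions for 90 minutes or more, reading every 5 minutes and continuing if the highest value comes near the end. I will fix the duration only after seeing them decline.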